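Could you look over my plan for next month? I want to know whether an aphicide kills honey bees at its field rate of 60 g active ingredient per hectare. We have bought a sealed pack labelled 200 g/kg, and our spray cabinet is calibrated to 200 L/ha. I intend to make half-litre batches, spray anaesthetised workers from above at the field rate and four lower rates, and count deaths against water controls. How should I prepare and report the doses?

The usual approach is to weigh from the label, but any error in that figure passes into every treatment, and neither your balance nor your calibration will reveal it. Even sealed products may hold about a quarter less than stated, or upwards of a third more. That range is poorly established, so test your own pack. A weak one could appear harmless at a field rate you never reached.

1. Give priority to assaying the product. Have three representative portions analysed by validated liquid or gas chromatography with a certified standard. Confirm that recovery is acceptable and replicates agree, and rerun unexpected values.

2. Weigh according to the result. Product mass (g) = 1000 × R × V ÷ (D × C), with target rate R in g/ha, batch volume V in litres, deposit D in L/ha and measured content C in g/kg. If C were 160, your top rate would need 0.938 g instead of 0.750 g.

3. Sample each stirred batch as you load it, and have it analysed. Investigate any mismatch for settling, breakdown, or preparation or assay mistakes.

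4. Spray and promptly weigh a tared disc before, during and after each series. Your 200 L/ha corresponds to 2 µL/cm².

5. Multiply measured concentration (g/L) by measured deposit (L/ha). Report mortality against this delivered rate, and confirm that the top treatment reached 60 g/ha.

6. For approximate ng/bee, multiply that rate by 10 and by 1.05 cm², the average apparent exposed area. The area varies with product, so for a firmer dose, measure residues in spare bees frozen immediately after spraying.

If the analyst is busy, freeze aliquots beside spiked stability controls and correct the rates later. If analysis is impossible, request the lot's certificate of analysis, call your rates nominal and add a higher one to cover a shortfall.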